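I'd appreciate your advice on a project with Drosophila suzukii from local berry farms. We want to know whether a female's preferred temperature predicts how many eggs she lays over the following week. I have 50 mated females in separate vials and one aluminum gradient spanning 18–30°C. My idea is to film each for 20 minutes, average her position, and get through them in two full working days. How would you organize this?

I would aim for a single spot reading per female at three minutes. Lone fruit flies typically reach their chosen temperature by then, so extended filming buys little. It also has a cost: preference tends to rise during the light period, and your full days could make testing order look like a difference between females.

Start by checking the timing, since its support is thin and I would not assume that it holds for suzukii. Read about a dozen spare females at each of 3, 10 and 20 minutes. Choose a longer trial only if the drift matters beside the differences you hope to detect, and watch for animals immobilized at the cold end.

If three minutes holds, work within the same two mid-afternoon hours each day. Release one female, leave her undisturbed, measure the surface temperature where she rests, return her to her vial, and recheck the gradient. Divide 120 minutes by three minutes plus handling to get your daily capacity. With one-minute changeovers, that is 30 females, so two short sessions cover all 50.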